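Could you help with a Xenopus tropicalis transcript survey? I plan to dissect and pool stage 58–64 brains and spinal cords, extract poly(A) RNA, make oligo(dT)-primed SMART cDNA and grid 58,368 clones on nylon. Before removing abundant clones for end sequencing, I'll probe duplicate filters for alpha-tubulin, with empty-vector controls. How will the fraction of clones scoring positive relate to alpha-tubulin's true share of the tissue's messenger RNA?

Each clone comes from one cDNA molecule, so a library that hasn't been normalised or subtracted samples transcripts roughly in proportion to their abundance. You are probing before removing the abundant clones, so that information is still there.

The denominator deserves a thought, because ribosomal, bacterial or mitochondrial inserts would take up grid positions and lower the tubulin fraction. To halve it, though, they would have to fill half the library. Poly(A) selection followed by oligo(dT) priming selects twice against ribosomal RNA. Dissected brain and spinal cord carry very few bacteria, and bacterial RNA lacks long poly(A) tails. Mitochondrial transcripts do come through, since many are polyadenylated, but as a rough estimate they would account for 5–15% of clones. Even if unwanted inserts totalled 20%, a true share of 1% would read as 0.8%, which makes no practical difference to a survey.

Counting error is also small. At an illustrative 1%, you would see about 580 positives among 58,368 clones, with a sampling standard deviation of about 24. SMART amplification and cloning favour shorter cDNAs somewhat, but alpha-tubulin messages are of ordinary length, roughly 1.5–2 kb, and should be represented reasonably well. A coding-region probe will recognise the closely related alpha-tubulin genes together, so the count describes the family.

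Score spots that exceed the empty-vector background on both filters, and divide by the number of clones that grew. That fraction should approximate alpha-tubulin's share of the messenger RNA in your pooled tissue, probably to within about twofold.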